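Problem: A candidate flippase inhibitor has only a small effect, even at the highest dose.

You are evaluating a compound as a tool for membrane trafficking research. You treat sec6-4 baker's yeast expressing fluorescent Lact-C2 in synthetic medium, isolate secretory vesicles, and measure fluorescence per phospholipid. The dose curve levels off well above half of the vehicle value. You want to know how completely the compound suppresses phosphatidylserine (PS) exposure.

Results are usually plotted as a percentage of vehicle, which wrongly assumes that vesicles without PS are dark. Their signal depends on the medium and can be around two-thirds of the control in synthetic medium, so your plateau could represent full suppression. That figure is tentative, so find your own floor. Prepare vesicles in parallel from PS-free sec6-4 cho1Δ cells with the same probe, medium and vehicle, giving all cultures 1 mM ethanolamine. Replot each dose as (treated − floor) / (vehicle − floor). Provided the controls separate clearly, a plateau at the floor means no detectable exposed PS.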